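A short acidic segment sits at the front of newly made trypsin, keeping the enzyme off until it is snipped away. Engineers who substitute a different switch get less protein, and less activity from it. The segment possibly doubles as a folding aid, so a good switch can look faulty.

In Zymomonas bacteria, removing the business end of one ATP-making enzyme mysteriously weakens other ATP production during starvation, which can inflate that enzyme's apparent output. Both edits carry a second, uncounted cost.

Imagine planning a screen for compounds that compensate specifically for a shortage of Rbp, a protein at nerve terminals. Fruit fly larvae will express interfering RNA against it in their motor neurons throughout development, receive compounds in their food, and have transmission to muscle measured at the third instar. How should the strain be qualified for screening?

This strain is also defined by its intended defect, although removing one component can undermine those that work with it. Rbp's partners are the equivalent of the bacterium's other ATP sources. If they weaken, a compound that compensates for them could be misfiled as a remedy for Rbp loss.

They do weaken, possibly because the genes are regulated together. Silencing Rbp lowers the release protein Unc-13A nearly as much as silencing its own gene, and also reduces cac and Rim transcripts. So go beyond the target and its predicted off-targets. Measure unc-13, cac and Rim in sorted neurons against matched controls, and stain terminals for Unc-13A. If they fall, label the strain a combined deficiency, and retest hits with the partners restored or demonstrably spared.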